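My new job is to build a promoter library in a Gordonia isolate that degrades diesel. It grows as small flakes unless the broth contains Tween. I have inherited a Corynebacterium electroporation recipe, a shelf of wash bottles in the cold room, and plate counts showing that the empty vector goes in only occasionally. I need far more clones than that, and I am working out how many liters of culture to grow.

Scaling up may just give me more badly prepared cells. This isolate already tends to stick together, and the washes remove its Tween while chilling it. Cold can worsen clumping in such organisms, probably hiding many cells from the plasmid. Success in Corynebacterium does not settle what Gordonia needs.

My starting choice is therefore to skip icing the culture and do all four washes at room temperature, three in deionized water and the last in 10% glycerol. Ice comes in only when the cells are concentrated and ready to use. Flakes that persist after resuspension will be my warning.

I am extrapolating from limited experience with another genus, so I cannot budget for any particular gain. Before spending library DNA, I will wash half of a culture cold as a reference, keeping final density, chilling time and pulse alike. On several separate days, I will compare wet mounts and calculate colonies/(µg of vector × fraction plated), with a no-DNA control alongside. The better preparation will tell me how much culture the library requires.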